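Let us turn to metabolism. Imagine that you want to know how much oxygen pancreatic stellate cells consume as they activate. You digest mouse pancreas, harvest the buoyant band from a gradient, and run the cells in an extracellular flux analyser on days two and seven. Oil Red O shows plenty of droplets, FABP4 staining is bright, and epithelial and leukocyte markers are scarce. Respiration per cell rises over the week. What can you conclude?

So far, you can conclude only that the average cell in the well respires more. The instrument adds up everything you plated, and you may have plated a good deal of the pancreas's wrapping, the mesothelium. Those cells probably float at a similar density. They express Fabp4, many seem to pass as retinoid-positive, and EPCAM and CD45 will not expose them. They can amount to something like one cell in three, although the evidence behind that number is slim. If their share changes during the week, your average can move without any cell changing its metabolism.

So plate spare wells for both days. In some, stain SCA1 for fibroblasts and GPM6A for mesothelium, and ask what fraction of nuclei belongs to each. From the others, extract RNA and compare mesothelial Msln and Upk1b with fibroblast Dpt.

If you find a real mixture, sort for cells that have retinoid, lack F4/80 and carry SCA1. It is SCA1 that separates the two populations. Verify the markers afterwards, and compare Acta2 with unsorted cells, since sorting might trigger the very activation you are studying.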